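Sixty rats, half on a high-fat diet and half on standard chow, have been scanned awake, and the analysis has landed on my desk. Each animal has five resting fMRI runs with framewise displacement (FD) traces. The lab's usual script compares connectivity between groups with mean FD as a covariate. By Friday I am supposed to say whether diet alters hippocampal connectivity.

Heavier rats might sit differently in the restrainer, swaying where lean ones twitch, with no change in mean FD. I'll therefore measure each trace's size, skewness, gamma fit, wavelet frequency balance and Hurst persistence, average per rat, standardize, and compare principal component scores between diets. I'll covary about five, adding more while the features still predict residual connectivity in a partial least squares permutation test. I'm borrowing from human data, so I must check split-half loadings. Friday's report gets both the usual and the expanded model, since adjusting could also erase real diet effects.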